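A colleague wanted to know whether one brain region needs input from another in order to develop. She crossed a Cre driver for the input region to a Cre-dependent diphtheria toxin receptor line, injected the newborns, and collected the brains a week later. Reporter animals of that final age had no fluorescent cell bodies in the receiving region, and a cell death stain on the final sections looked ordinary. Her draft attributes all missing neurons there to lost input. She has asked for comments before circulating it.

Examine the reporter at the age of injection, especially in the receiving region, before calling this loss indirect. Fluorescence can fade even though recombination is irreversible, and a trace of receptor is enough to kill. Any population with faint label at birth may have been hit directly, although label alone does not prove that it died.

The quiet death stain offers little reassurance, because a wave of death can crest on the fifth or sixth day and be over by the seventh. That timing rests on limited evidence, so establish it for this line by staining for dying cells and microglia every day.

Next, count each layer in equal-width strips and express survival as 100 × ablated count / control count, against Cre-negative littermates that also received toxin. Only populations unlabeled at injection should serve as specificity controls.

Finally, lesion the input region without the driver, for example by electroporating the receptor, and separately ablate any unintended population alone. The draft's interpretation holds for deficits that appear after the first manipulation but not the second.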